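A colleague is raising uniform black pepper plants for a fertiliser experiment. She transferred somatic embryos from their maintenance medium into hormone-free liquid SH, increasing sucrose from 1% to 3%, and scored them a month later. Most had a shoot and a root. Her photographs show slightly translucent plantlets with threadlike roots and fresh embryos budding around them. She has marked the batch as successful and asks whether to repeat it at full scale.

The threadlike roots, together with translucence and continued budding, point to the sucrose. Such plantlets count as converted, yet roughly half may die in soil, even after charcoal rooting.

She should convert the next batch with 30 g/L glucose as the only sugar, which in pepper promotes thick taproots fit for direct potting at about 30 days. Support comes from a single laboratory, so before expanding she should harden plants from at least three flasks of each sugar and choose by conversion fraction multiplied by survival fraction.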